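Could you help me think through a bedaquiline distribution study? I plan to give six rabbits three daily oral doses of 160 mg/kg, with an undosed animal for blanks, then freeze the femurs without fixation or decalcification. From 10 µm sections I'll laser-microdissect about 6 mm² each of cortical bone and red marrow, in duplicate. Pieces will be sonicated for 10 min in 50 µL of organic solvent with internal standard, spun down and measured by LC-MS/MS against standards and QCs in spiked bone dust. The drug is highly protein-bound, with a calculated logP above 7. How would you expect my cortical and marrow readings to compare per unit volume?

Let's follow the drug from the blood. It arrives almost entirely bound to protein and, as a very lipophilic weak base, accumulates in fat, membranes and lysosomes. Red marrow is well perfused and full of all three. Cortex is mostly mineral and collagen, for which bedaquiline has no particular affinity, so its drug should sit mainly in canals and osteocytes. Some also becomes the N-desmethyl metabolite, which we won't count unless we monitor it separately.

Freezing without fixation or decalcification avoids baths that would wash drug out. At sectioning, though, the blade could smear marrow fat onto cortex. If marrow is ten times richer, contamination equal to 1% of the cortical sample's volume adds about 10% to its reading. That would narrow the gap modestly, so we should keep sections cold and cut away from the endosteal edge. The laser damages only a thin border of such a large area.

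Each sample is now 6 mm² by 10 µm, or 0.06 µL, in 50 µL of solvent. Could ten minutes leave drug in the mineralized pellet? Spiked dust wouldn't tell us, because its drug sits on the surface. But no point is more than 5 µm from a cut face, the solvent is in roughly 800-fold excess, and it disrupts protein binding. Manufacturing a tenfold gap would require only about 10% cortical recovery, which is unlikely. Re-extracting a few pellets would reveal any smaller loss. In the supernatant, the solvent keeps drug off the plastic, and a co-eluting internal standard should correct for suppression by marrow lipids.

I would expect marrow to read clearly higher in all six rabbits, by roughly several-fold to tenfold or more, with cortex low and possibly near the quantification limit. Equal areas and thicknesses give us a direct comparison per unit volume, and the difference should mainly reflect real distribution of total drug, bound and free together.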